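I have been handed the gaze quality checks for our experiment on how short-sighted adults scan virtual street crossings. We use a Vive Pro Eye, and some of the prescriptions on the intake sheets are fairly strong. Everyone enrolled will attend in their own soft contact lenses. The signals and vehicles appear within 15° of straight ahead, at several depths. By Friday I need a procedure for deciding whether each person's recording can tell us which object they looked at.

Seeing prescriptions alongside this headset makes me think of its rubber flaps. Glasses can push them against the lenses and cover the infrared illuminators, causing failures that get blamed on the correction. But that takes a frame, and these people will be in contacts. I have no need for special flap handling or extra recruitment, and I expect tracking much like that of people who need no correction. The standard procedure will do.

1. I will fit the headset normally, with its lenses clean and clear, set the lens spacing, and calibrate with the contacts in.

2. Since a pass does not establish accuracy, I will then show head-fixed targets covering the positions and depths of our signals and vehicles.

3. For each target, I will drop the first half second, while the eyes are arriving, and keep the following second.

4. For every retained sample, I will compute the angle between the gaze vector and the vector from eye to target. The mean of those angles gives accuracy, and their standard deviation gives precision.

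5. I will count identical consecutive samples. Some software repeats its last value after losing the eye, which could make a dropout look like a very steady fixation.

6. I will examine the left and right eyes separately, because the combined signal can conceal one that is tracking badly.

7. If the errors are too large to separate neighboring objects, I will refit, recalibrate, and validate again. Anyone who still misses that standard falls under our normal exclusion rule.

For planning, I expect errors of roughly a degree, somewhat smaller centrally and larger toward the edges. I will set the final gaze regions from our own pilot recordings, paying particular attention to the signals high in the scene.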